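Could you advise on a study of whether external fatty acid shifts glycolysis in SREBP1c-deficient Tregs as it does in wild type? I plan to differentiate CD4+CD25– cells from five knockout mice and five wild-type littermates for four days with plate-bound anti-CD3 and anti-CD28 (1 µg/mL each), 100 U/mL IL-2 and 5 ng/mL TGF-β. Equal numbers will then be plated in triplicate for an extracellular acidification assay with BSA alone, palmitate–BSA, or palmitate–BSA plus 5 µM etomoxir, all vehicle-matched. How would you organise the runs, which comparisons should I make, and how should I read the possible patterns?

Your instrument senses protons, which come from respiratory CO2 as well as lactate export. Palmitate could therefore shift acidification, and etomoxir reverse it, with glycolysis unchanged. Lactate should dominate in these activated cells, so this mainly threatens small shifts. Record oxygen consumption and finish with rotenone/antimycin A, then 2-deoxyglucose, to calculate glycolytic proton efflux. BSA buffering dampens the signal, but matching BSA and measuring the medium's buffer factor handles that.

The genotypes might also differentiate unequally. A few percentage points would matter little, but check Foxp3 and viability on day four to exclude a large imbalance.

I'd run a knockout and its littermate together, with all three treatments on the same plate, equal viable cell numbers, and identical glucose, glutamine and carnitine. Average the triplicates, giving five values per genotype. Compare baselines in BSA, then calculate each mouse's palmitate-versus-BSA and etomoxir-versus-palmitate changes. Your main test is the genotype-by-treatment interaction, with mouse as the repeated unit.

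Similar shifts in both genotypes suggest SREBP1c is dispensable for the response, while a smaller or larger knockout shift suggests it shapes it. A high knockout baseline that palmitate brings towards wild type would fit a shortage of fatty acid. Reversal by etomoxir, which is reasonably CPT1-selective at 5 µM, implicates fatty acid oxidation, whereas persistence suggests another route. If neither genotype responds and oxygen consumption is also unmoved, confirm palmitate delivery before concluding that they are alike.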